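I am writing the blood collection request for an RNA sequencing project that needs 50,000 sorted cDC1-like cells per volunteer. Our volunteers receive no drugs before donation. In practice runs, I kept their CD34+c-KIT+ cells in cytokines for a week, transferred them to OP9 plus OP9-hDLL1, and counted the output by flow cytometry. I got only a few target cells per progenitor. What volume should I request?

Counts like these can arise because non-mobilized progenitors expand poorly without feeders or on OP9 alone. Revise the culture before requesting blood. Skip pre-expansion and seed 1,000 progenitors per round-bottom 96-well onto 2,250 irradiated human marrow mesenchymal stromal cells plus 750 irradiated OP9-hDLL1, with cytokines. Expect roughly 100-fold expansion, tenfold more live cells than on OP9 mixtures, and proportionally more cDC1-like cells. Laboratories' results are mixed, so pilot both feeders. Then divide 50,000 by the product of gated yield per progenitor, sorting recovery and progenitors per milliliter to get your volume.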